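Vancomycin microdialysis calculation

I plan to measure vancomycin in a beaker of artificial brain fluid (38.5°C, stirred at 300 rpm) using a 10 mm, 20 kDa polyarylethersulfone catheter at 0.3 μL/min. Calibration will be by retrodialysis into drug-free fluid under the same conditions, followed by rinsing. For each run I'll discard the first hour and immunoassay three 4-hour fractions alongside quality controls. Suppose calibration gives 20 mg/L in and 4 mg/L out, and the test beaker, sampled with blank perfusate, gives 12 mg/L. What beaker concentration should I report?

Retrodialysis gives a fractional loss of (20 − 4)/20, or 0.80. Using this as the sampling recovery assumes that vancomycin crosses the membrane equally well in both directions. At about 1.45 kDa it is well below the 20 kDa cutoff, and the catheter, flow, temperature, fluid and stirring are matched. A stirred beaker also lacks the tissue binding and clearance that can complicate calibration in vivo. An 80% recovery is plausible for a 10 mm membrane at this slow flow.

Adsorption could make calibration loss look like diffusion, and later release could contaminate the test fractions. However, each four-hour calibration fraction delivers 72 µL containing 1.44 µg of drug, so shifting the apparent recovery by five percentage points would require about 70 ng to be retained in every fraction. Sustained loss on that scale is unlikely for a hydrophilic drug on so small a surface. Saturable binding or carryover after rinsing would tend to appear as a trend across the three fractions.

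Slow flow also raises the possibility that blank fluid in the outlet dilutes the first sample. The discarded hour flushes 18 µL, compared with a typical outlet dead volume of roughly 3 to 6 µL, so little dilution should remain in a 72 µL fraction.

The beaker concentration to report is 12/0.80 = 15 mg/L, stating that it derives from a measured dialysate concentration of 12 mg/L corrected for 80% recovery by retrodialysis.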